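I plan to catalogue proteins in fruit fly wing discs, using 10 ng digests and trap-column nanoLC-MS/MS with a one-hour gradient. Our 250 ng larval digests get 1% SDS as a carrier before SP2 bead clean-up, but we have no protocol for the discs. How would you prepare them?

**Best answer:** Borrowing the larval recipe would give you 25 times more additive per unit of analyte. Substances that ride along with a sample can depress what you measure, much as small solutes in blood plasma reduce its measured digestion by a protease.

I would suspect SDS of leaving false gaps in your catalogue. Plant digests tolerate 5% at 250 ng, yet lose roughly three quarters of identifications with 1% at 10 ng, probably because some remains.

Try polyethylene glycol (PEG) instead, which can more than repay the clean-up losses. Before adding beads, combine 14.25 µL of digest with 0.75 µL of 2% PEG (equal parts 200, 400, 600, 3000, 4000 and 8000). As the evidence comes from plants, compare 0, 0.01 and 0.1% against unprocessed clean fly digest in triplicate, and keep the lowest fully effective dose.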